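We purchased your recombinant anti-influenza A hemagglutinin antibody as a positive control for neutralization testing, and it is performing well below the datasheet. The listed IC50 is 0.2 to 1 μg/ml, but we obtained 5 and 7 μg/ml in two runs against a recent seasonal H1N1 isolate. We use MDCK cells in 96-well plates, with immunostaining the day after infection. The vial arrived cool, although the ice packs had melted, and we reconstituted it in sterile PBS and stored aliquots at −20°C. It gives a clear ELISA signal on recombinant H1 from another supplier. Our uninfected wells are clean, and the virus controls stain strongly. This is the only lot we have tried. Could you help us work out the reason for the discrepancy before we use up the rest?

The likeliest explanation is that your isolate is less sensitive than the strain used for the datasheet. IC50 values are strain specific, and antigenic drift can easily cause a tenfold shift. Your ELISA confirms binding to that recombinant H1, but does not establish potency against your virus.

Assay conditions come next. Too much virus raises the apparent IC50, so back-titrate and aim for about 100 TCID50 or 100 to 200 foci per well. Preincubate virus and antibody for an hour at 37°C. If this is a stem antibody, keep it in the medium or overlay at full concentration throughout. When you count multicellular foci, much of its effect can come from limiting spread after entry, so removing it with the inoculum could cause a gap as large as yours. This may not hold for every antibody, so if you currently remove it, compare wells with and without it in the overlay.

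Loss of material is less likely, and melted ice packs should not harm lyophilized antibody that arrived cool. Check the reconstitution volume and, if the formulation is carrier free, measure A280 (about 1.4 for 1 mg/ml IgG).

The quickest test is to run a fresh aliquot against your isolate and the datasheet strain side by side. Eight threefold dilutions from 30 μg/ml, in duplicate, should take about 20 μg in total, or twice that with antibody in a separate overlay. If only the reference strain falls within range, the antibody is fine and you can set your own acceptance range around 6 μg/ml, or use strain-matched antiserum. If both read high, or you cannot obtain that strain, send us the lot number and curves so we can investigate and discuss a replacement.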